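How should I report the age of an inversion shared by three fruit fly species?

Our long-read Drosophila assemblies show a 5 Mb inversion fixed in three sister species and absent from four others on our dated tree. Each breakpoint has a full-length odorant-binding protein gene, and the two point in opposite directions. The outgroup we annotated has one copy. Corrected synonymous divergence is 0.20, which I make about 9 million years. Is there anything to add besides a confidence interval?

Divergence between two gene copies measures the time since duplication, which can long precede the inversion that now separates them. Your T = K/(2r) = 0.20/(2 × 0.011) is fine for the genes. However, a break between tandem copies leaves the same layout as staggered-break repair, and your outgroup may simply predate the tandem pair. This happens too often to dismiss for needing an extra event.

Read two dates off your tree: the ancestor of the three carriers and their split from the closest noncarrier. Report that range for the inversion, noting that ancestral polymorphism could push it back.

Then examine your four uninverted species. Side-by-side copies there would strongly indicate that duplication came first. Make a gene tree including nearby family members and the outgroup, and align the breakpoints with the uninverted sequence, noncoding DNA included. Full-length genes from a family that often forms clusters already warrant suspicion.

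Keep 9 million years as the inversion's age only if it fits the range and you find signs of staggered breaks, such as shared intergenic sequence and gene fragments. Otherwise it is an approximate upper limit, provided gene conversion did not continue after inversion.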